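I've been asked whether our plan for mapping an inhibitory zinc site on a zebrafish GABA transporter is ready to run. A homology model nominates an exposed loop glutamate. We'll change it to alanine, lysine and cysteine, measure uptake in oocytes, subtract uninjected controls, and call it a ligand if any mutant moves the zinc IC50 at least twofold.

Endogenous uptake is covered by the uninjected controls. I'm less happy with "any mutant", which treats removing a feature and installing a foreign one as equivalent evidence. A newcomer can have effects of its own, even at a bystander position. Here lysine could act electrostatically from afar, or cysteine could offer zinc a new contact, and we'd declare a ligand despite an unchanged alanine curve.

Dopamine transporter D206 is probably such a false ligand: alanine is silent, yet lysine and cysteine shift inhibition for reasons still unknown. Labs disagree even there, so for our protein it's only a suspicion to check.

The rule must change before we start: modest lysine or cysteine shifts won't overrule a silent alanine. I'll titrate from submicromolar to millimolar zinc alongside wild type, interpreting only active mutants that reach the surface. If alanine is silent, I'll mark the contact as doubtful, allowing that some sites tolerate losing a ligand. Then I'll revisit the loop alignment, mutate the other nearby candidates, and look for a zinc-bound structure before assigning anything.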